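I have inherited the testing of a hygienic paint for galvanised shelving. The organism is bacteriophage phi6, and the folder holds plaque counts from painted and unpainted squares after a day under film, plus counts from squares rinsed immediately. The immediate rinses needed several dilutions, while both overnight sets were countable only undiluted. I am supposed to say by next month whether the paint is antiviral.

My first instinct is to subtract painted from unpainted and report almost nothing. But the unpainted squares lost most of their phage too. Either phi6 decays that quickly in our medium, or the zinc surface is removing it. If it is the zinc, I have merely been asking whether the paint beats another active surface.

I need three empty sterile plastic dishes in the next run, with the same inoculum, film, incubation and rinse. On the log scale, the fall from time zero to plastic is ordinary decay, and the gap from plastic to unpainted metal belongs to the substrate. Plastic minus painted describes the whole article, including any exposed zinc, and I will flag it as nonstandard. Should plastic crash too, I will cut the contact time.

If the metal is responsible, I will dry 75 µL drops on all three surfaces in the cabinet, roughly three hours, and count again. I cannot assume that zinc is inactive then, or that phi6 tolerates drying. Unpainted metal must match plastic, with plenty of plaques left, before I credit any difference to the paint.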